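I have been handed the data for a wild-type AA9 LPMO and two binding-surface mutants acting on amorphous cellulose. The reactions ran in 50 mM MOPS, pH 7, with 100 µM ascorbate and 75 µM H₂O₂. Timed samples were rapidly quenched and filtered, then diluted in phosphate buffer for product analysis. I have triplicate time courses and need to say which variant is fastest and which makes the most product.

An LPMO progress curve reflects three things: how readily the copper is reduced, how fast the reduced enzyme cuts, and how long it survives. Phosphate present during turnover can slow the first about tenfold in susceptible enzymes and shorten the last, sometimes leaving the early slope untouched. Had these reactions run in phosphate, I would want a matched set in another buffer before attributing a low yield to a mutation alone.

They ran in MOPS, though, which is the reference I would have picked. Phosphate entered only after the chemistry had stopped, so it had no chance to affect reduction or survival. There is no reason to add a buffer comparison.

I will convert signals to concentrations with standards in the same diluent, fit the early linear portion of each replicate, and divide by enzyme concentration. For total turnover, I will divide final product by enzyme concentration, noting any reaction that used up its peroxide. Then I will compare the variants on both quantities and label the results as measured in MOPS at pH 7.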